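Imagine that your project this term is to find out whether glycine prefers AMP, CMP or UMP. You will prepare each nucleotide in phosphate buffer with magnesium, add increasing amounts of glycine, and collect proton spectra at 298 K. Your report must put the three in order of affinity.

Every peak moves as its own proton's surroundings change, and those reporters can disagree. AMP can come first through H8 and last through H2. So fit a binding curve to each proton. Do they agree, apart from tiny or almost straight responses? Then rank by one jointly fitted Kd and display the spread. Joint fitting works for cyclodextrins, though its accuracy here remains open. Do big, saturating responses conflict? Then list them individually. Finally, drop each proton in turn, and name a winner only if its lead exceeds the uncertainty and survives every drop that leaves a well-constrained curve.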